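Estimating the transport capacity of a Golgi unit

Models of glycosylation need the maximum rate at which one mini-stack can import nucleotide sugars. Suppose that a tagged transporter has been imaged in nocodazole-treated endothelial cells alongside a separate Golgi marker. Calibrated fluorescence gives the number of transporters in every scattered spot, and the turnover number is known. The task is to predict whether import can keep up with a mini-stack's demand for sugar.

Capacity equals turnover number multiplied by transporters per stack, so any error in copy number passes straight into the prediction. The average spot is a poor guide because roughly half the spots can consist of two joined stacks. Assuming equal loading, capacity would be exaggerated about 1.5-fold, enough to make a shortfall look like a surplus.

Outline objects in the deconvolved marker channel, leaving touching pairs together, and measure each long axis, L. Obtain the length of one stack, l, ideally by electron microscopy; 0.6 μm is a reasonable endothelial starting point. An object then represents n = max(1, round(L/l)) stacks. Summing over the same objects in each cell gives:

Capacity per stack = turnover number × Σ transporters / Σ n.

Pairing has not been found consistently across laboratories, so measure and report its frequency in your material. Verify that two-stack objects have about double the signal, and resolve a few by electron or super-resolution microscopy. Before concluding that supply meets demand, see whether that conclusion survives plausible changes in l and the threshold.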